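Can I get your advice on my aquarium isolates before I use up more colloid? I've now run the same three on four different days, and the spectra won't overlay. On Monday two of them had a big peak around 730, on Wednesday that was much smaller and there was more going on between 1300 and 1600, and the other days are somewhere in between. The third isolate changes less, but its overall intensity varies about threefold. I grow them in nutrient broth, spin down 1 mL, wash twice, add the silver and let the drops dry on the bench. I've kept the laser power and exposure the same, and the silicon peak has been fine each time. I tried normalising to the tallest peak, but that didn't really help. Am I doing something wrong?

Probably nothing serious. My best bet is that the cells are in a different state each day when they meet the silver. The 730 band comes mostly from adenine and related purines, which cells release when starved and apparently also as they dry, so culture age and time spent in water matter a lot.

Grow them for the same time at the same temperature, match the OD, and fix the wait between washing and adding silver, say at 30 minutes. Leftover broth is the next suspect, since it adds bands and competes for the silver, so remove all the supernatant and add a third wash.

The threefold intensity change is ordinary for dried spots, where aggregation and drying vary. Use one colloid batch, dry equal drops over desiccant, and average about 20 positions across three spots. Subtract the baseline and vector normalise, because your tallest peak is itself changing.

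To check with little colloid, wash one variable isolate and add silver to portions after 0, 30 and 120 minutes. Include silver with the last wash and silver with water. A changing 730 band points to timing, while Wednesday's pattern in a blank points to carryover or colloid background. Broad humps near 1350 and 1580 that grow with repeated exposure mean burning, so lower the power.

If differences remain, run all three together on each day and compare them within days. If either variable isolate could be Pseudomonas aeruginosa, also compare Wednesday's pattern with a pyocyanin standard. Even washed cells can release enough of this pigment on drying to dominate at some culture ages, whatever the broth colour.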